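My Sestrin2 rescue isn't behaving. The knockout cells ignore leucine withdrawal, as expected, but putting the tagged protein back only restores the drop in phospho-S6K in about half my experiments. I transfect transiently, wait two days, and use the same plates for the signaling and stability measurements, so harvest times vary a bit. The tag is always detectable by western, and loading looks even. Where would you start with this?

I'd start with the shared plates. If your stability measurement is a cycloheximide chase, that could explain it, because blocking translation lets leucine from protein breakdown build up inside the cells and keep Sestrin2 leucine-bound. It may also deplete NPRL2, part of the GATOR1 complex that Sestrin2 needs to inhibit mTORC1, so even a short exposure could mislead you. Either way, mTORC1 stays on even though the rescue itself is sound. Check your notes to see whether the failures were the plates that spent longest in drug before harvest.

Next time, split one transfection into separate signaling and stability plates, and harvest at a fixed time. Rinse the signaling plates twice, starve for 50 minutes in leucine-free medium, and add leucine back to half for 10 to 15 minutes at about 400 µM. Any serum must be dialyzed. Include parental cells, knockout cells with empty vector, and one rescued well starved with your usual cycloheximide dose. If that well loses the response while its drug-free partner keeps it, the drug is responsible.

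If the plates never saw drug, or clean ones still vary, transfection efficiency is the next suspect. A detectable tag doesn't tell you how many cells express it, and untransfected knockout cells keep their phospho-S6K high. Stain for the tag to check, or cotransfect a few nanograms of differently tagged S6K1, immunoprecipitate it, and blot for T389 so that you read only the transfected cells.

After that, look at dose and density. Too much Sestrin2 suppresses mTORC1 even with leucine present, so the giveaway is a low fed signal in the failed runs. Titrate the plasmid over a tenfold range, aiming for parental levels on a Sestrin2 blot. If the parental cells also respond erratically, suspect crowding or leftover medium, and harvest at about 70% confluence after more thorough rinses.

Should it remain patchy, make a stable lentiviral pool with a weak or inducible promoter. That would help your stability measurements too, since overexpression can distort a protein's half-life.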